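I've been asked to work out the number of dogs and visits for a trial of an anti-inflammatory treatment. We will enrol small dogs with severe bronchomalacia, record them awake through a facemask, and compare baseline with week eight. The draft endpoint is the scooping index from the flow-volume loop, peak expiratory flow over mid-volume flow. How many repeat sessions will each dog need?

Before counting sessions, I should ask what the endpoint can see. It is read off a curve that advances only as material moves. Any such curve compresses the periods when little is moving, and replication cannot restore what the summary leaves out.

Here the compressed period is the end of the breath. A dog could shorten a long, feeble finish considerably while its peak and mid-volume flows stayed put. Since the index can sit near 1.2 in sick and healthy dogs alike, I might budget for a very precise null result and discard a useful treatment.

So the endpoint has to change first. Severely affected dogs can push most of the air out early, without scooping, and then spend about three quarters of expiration on the remainder. That needs measuring against time. For five to ten steady breaths per session, I'll take the interval from flow falling below 25% of peak to the next sustained inspiration, divide by expiratory time, and keep the median. From the volume-time plot, I'll also calculate the area under remaining volume as a percentage of tidal volume multiplied by expiratory time.

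I don't know how these indices vary between days or whether they respond to treatment. I'll record a pilot group on separate days, checking the zero-flow baseline each time, and calculate dogs and sessions from the variability of the low-flow fraction.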